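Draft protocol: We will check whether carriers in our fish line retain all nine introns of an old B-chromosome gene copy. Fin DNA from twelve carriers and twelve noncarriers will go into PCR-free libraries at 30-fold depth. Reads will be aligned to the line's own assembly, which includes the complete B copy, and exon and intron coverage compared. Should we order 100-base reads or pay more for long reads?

Comments: Uneven library amplification is no concern with PCR-free preparation.

Inferring absence from a failure to match is risky whenever the target differs from what the detector recognises. In fetal mouse ovaries, staining for TEX14 misses young bridges between germ cells because they haven't yet acquired that protein. On a reference lacking the B, diverged introns can likewise vanish, making complete copies resemble retrocopies. Separating those takes long reads, with a splice-aware pass for true retrocopies.

That failure requires intronic reads with nowhere to align. Your assembly contains the B's own introns, so however far they have diverged, their reads have a match.

1. Order the 100-base reads.
2. Align to the full assembly and divide depth by each sample's genome-wide mean.
3. Score each B intron from uniquely mapped coverage, using noncarriers as background.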